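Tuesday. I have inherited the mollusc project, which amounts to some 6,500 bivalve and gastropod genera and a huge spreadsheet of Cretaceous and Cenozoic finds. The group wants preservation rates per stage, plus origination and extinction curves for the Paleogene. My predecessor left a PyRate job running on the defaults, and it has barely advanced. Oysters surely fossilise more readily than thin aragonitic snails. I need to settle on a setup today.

The tempting move is to switch to Gibbs sampling, add -mG for those shell differences, and accept the first flat trace. But that pairing can get stuck, probably through poor mixing. Another replicate could look equally healthy with very different preservation rates. Effective sample size (ESS) only describes where a chain has been, and I couldn't correct an error whose size and direction are unknown.

So I'll leave -mG off, which should bring Gibbs into line with Metropolis-Hastings. I'll confirm that on a small subset.

I need ten replicates, drawing one age per collection and keeping the records either side of the Paleogene. After -PPmodeltest, I'll run 10 million iterations with -pP 1.5 0, discard 10%, and extend until every ESS passes 200. Then comes the plot that matters most, with all ten preservation curves overlaid. If they diverge, independent chains on identical ages will tell me whether dating or mixing is responsible.

Once they agree, -ginput gives me times for LiteRate's sharper diversification curves. My write-up must admit that oysters and snails share one preservation rate.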